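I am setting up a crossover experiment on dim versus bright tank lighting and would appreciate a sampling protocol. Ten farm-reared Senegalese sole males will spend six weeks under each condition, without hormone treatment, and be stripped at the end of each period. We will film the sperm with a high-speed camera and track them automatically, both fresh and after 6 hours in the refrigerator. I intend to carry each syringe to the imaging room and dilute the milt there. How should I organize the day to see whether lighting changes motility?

Put the extender in the syringe before you touch the fish. In cultured sole, milt collected dry and diluted a few minutes later has lower motility than milt drawn straight into extender, and fewer samples retain any movement after refrigeration. Your walk to the imaging room would cost you motile sperm in both periods, and neither the crossover nor the camera can recover them. The likely cause is contact with undiluted urine, although dry handling or traces of seawater could be responsible, so treat clean-looking milt the same way.

1. Load a labelled 1 ml syringe for each male with 200 µl of modified Leibovitz medium, and have ice ready at the tank.

2. Anaesthetize the male with 60 mg/l MS-222.

3. Massage the testes gently and press along the sperm ducts towards the pore.

4. Draw 50 µl of milt directly into the medium, giving one part milt to four parts extender. Urine is almost impossible to avoid, so collect it along with the milt.

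5. Put the syringe over ice and note the time.

6. Film promptly, aiming for within 30 minutes of stripping. Activate 1 µl of sample with 19 µl of seawater only when the camera is ready, because the sperm swim briefly. Expect roughly a third to be motile in samples that move at all.

7. Hold the remainder at 4°C and activate a fresh portion at 6 hours. Motility will have fallen even with this handling.

8. Record motionless samples as zeros, since motility is your outcome, and list males with too little milt separately. Enrol a few spare males to cover those gaps.

Use preloaded syringes and the same timing in both periods, then compare each male's bright and dim values separately for the fresh and 6-hour readings.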